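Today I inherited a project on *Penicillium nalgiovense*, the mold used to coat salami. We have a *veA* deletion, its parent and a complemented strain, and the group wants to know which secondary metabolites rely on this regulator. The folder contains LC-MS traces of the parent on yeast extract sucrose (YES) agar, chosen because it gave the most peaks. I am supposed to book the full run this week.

I need a medium on which the parent makes each compound and still needs the regulator to do it. These traces establish only the first condition. In *Aspergillus niger*, YES allows asperrubrol, atromentin and JBIR86 to form without LaeA, whereas Czapek yeast autolysate (CYA) agar exposes their dependence. That knowledge rests on one lineage, and I have a different fungus and regulator, so I should run a pilot before booking.

I will put parent and mutant on both YES and CYA, in triplicate, with matched inocula. A week in darkness at 25 °C is a reasonable start. I will extract three plugs per plate identically and divide mutant by parent peak area within each medium, listing mutant-only peaks separately.

If a compound drops on CYA but holds on YES, I will call it dependent on CYA. If neither strain makes it, I have not tested it. The full run goes on whichever medium reveals the most dependence with acceptable coverage. I will also record pH and see whether complementation reverses each change.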